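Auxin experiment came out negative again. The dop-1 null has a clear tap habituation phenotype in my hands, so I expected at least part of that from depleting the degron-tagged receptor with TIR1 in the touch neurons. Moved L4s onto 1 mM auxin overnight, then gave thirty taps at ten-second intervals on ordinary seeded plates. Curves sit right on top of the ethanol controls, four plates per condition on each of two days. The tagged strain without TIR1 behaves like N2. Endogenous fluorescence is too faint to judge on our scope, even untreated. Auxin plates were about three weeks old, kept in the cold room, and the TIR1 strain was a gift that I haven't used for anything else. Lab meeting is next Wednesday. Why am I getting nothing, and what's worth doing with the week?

My best bet is that DOP-1 isn't being depleted, since nothing yet shows that this TIR1 strain works. Ask the donor today which construct it carries and whether it has degraded anything in touch neurons. TIR1(F79G) needs 5-Ph-IAA rather than ordinary auxin, and an array can be lost or silenced. Confirm that both TIR1 and the tag survived your cross, and that the degron faces the cytoplasm.

Next comes inadequate exposure. Three-week-old plates are usually fine if kept cold and dark, but 1 mM overnight may leave enough receptor to function. Pour fresh 4 mM plates with matched ethanol controls, and include auxin in the assay plates to prevent recovery. Seed with concentrated OP50, because that dose slows lawn growth. The third possibility is that depletion works, but the receptor is needed earlier or in other cells too. Starting some worms on auxin as eggs tests the timing, so set those up first.

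The quickest informative check is a bright degron-GFP reporter in the touch neurons. If the TIR1 strain has one built in, image it after a few hours on old and fresh plates. Otherwise, cross one in if available and image the F1s. Loss on fresh plates alone implicates the plates, while no loss on either implicates TIR1. Loss on both clears the reagents, though you would still need a more sensitive microscope to check DOP-1 itself.

By Monday, run one blinded experiment comparing ethanol, overnight auxin and lifelong auxin, with N2, the null and the TIR1-only strain on and off auxin. Keep food on the plates, since the dop-1 phenotype depends on it, and score reversal probability separately from distance. If the null doesn't separate that day, the run is uninformative.

If lifelong auxin still does nothing, present the result as depletion unverified, and propose touch neuron rescue of the null as an independent test of where the receptor acts.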